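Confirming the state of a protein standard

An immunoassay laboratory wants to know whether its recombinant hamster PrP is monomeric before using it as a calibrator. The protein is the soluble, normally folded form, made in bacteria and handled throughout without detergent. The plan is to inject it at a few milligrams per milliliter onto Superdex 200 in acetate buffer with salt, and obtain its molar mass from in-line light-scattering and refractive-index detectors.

The signals in this experiment arise as each slice of eluate passes two detectors. Refractive index reports concentration, while scattering reports concentration multiplied by molar mass. Their ratio gives the mass, provided that both signals come from protein.

That condition can fail with prions extracted from late-disease rodent brain in dodecyl maltoside and sarkosyl. In detergent-free running buffer, some of these large particles stick and then emerge near BSA, where micelles can dominate the scattering. Outcomes vary among laboratories, and small oligomers can predominate in amplified or, less consistently, early-infection material. Anyone sizing such extracts should check them by sedimentation and run a detergent blank.

This calibrator, however, is a pure, soluble protein that has never met detergent. There are no micelles to supply a false signal, and the calculated mass does not depend on elution position. The ordinary procedure applies.

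1. Equilibrate the column in filtered running buffer until both baselines are steady.
2. Use a BSA monomer peak, in a buffer that suits it, to align the detectors, normalize the scattering angles and confirm a mass near 66 kDa.
3. Clarify the PrP briefly to remove dust, measure its concentration and inject a known amount.
4. Set baselines and peak limits, then calculate concentration with a refractive-index increment of 0.185 mL/g.
5. Compare the recovered and injected amounts, so that the peak is known to represent the stock.
6. Calculate molar mass across the peak and divide by the mass of one chain, about 23 kDa for full-length recombinant PrP.
7. Repeat at a lower concentration to look for reversible self-association.

If recovery is good and the ratio stays near one at both concentrations, report the protein as a monomer and use it as the calibrator.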